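An immunologist would naturally assume that removing nearly all neutrophils removes their contribution. Yet oxidation-sensitive implants in depleted mice break down almost normally, whereas blocking oxidant production in these and related immune cells preserves them. A trickle of fresh neutrophils may suffice. Any test by removal can understate a population's importance if some members slip through.

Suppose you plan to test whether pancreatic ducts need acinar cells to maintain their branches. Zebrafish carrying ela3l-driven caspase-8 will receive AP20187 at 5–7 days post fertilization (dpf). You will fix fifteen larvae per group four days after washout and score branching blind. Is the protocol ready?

Here too, the target is being restocked during treatment. Immature acinar cells, like newly arriving neutrophils, probably evade removal, in this case by expressing the transgene after washout. Around 6% of the tissue survives and starts regrowing, so intact ducts would not prove acinar cells dispensable. Unlike neutrophil recruitment, this supply wanes with age: acinar proliferation is rapid at 5–7 dpf despite strong ela3l expression, then falls. Amend the protocol accordingly.

1. Apply 5 µM AP20187 at 7 dpf and wash out at 9 dpf for virtually complete loss.
2. Give EdU for 48 hours before fixation.
3. Fix by day 4 after washout, before recovery speeds up.
4. Using a nuclear reporter, confirm that acinar cells, particularly EdU-positive ones, are nearly absent before scoring ducts.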